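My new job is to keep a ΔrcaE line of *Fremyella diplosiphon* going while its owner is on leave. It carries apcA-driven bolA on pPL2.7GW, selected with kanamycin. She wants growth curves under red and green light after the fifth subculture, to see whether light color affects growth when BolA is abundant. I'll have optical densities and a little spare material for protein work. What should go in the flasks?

They need kanamycin at 6 µg/ml from the start. This construct makes *F. diplosiphon* lyse at ordinary doses, and a modest cut won't protect it. At about 20 µg/ml, the ΔrcaE line can grow initially and then lyse a few subcultures later, which could be just when her curves are due.

Can I count on 6 µg/ml? For growth and overexpression, yes. Both are known to hold at that dose for this plasmid in this mutant. What I can't count on is that so little antibiotic excludes cells without the plasmid, since that hasn't been established. I'll inoculate untransformed ΔrcaE into the same medium, and if it grows, I'll track plasmid retention in her line.

One healthy flask tells me little, so at every subculture I'll spin down a sample and inspect the liquid for blue or pink phycobiliproteins released by broken cells. The spare material will go to a BolA immunoblot beside an empty-vector control. I'm making the medium at 6 µg/ml for all five passages and the curves.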